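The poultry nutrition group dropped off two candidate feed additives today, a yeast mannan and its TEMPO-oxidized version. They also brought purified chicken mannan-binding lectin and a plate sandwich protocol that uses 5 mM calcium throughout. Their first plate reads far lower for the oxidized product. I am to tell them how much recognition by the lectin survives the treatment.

Their plate cannot settle this, because some of the drop may belong to the buffer. Human mannan-binding lectin underreads carboxylated mannan at 5 mM calcium, and going to 30 mM or more can restore some of the signal while leaving native mannan alone. I cannot assume that for chicken, since lectins differ and the evidence is narrow. Nor can I dismiss it because calcium outnumbers the carboxylates, as local effects on the chain need no bulk depletion.

So I will make 5, 30 and 100 mM CaCl₂ buffers and dilute both additives in each, down into the unsaturated range. Every well keeps its calcium level from capture to readout, washes included. After subtracting matching blanks, I will find concentrations giving equal signal and take R = oxidized/native.

An unchanged R would support their original comparison. If R shrinks against a steady native curve, I will use the lowest level where it flattens, extending the series if necessary. They will get all the ratios, plus one near 1.2 mM free calcium if they care about conditions inside the bird.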